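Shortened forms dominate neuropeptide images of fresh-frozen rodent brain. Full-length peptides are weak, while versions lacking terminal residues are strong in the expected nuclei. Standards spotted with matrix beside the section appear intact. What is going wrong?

Tissue peptidases are most likely trimming the peptides. Freezing only pauses these enzymes, and they can restart whenever the tissue is warm and moist, so the best remedy is to inactivate them with heat before freezing. Correct localisation fits cleavage in place, while the intact standards argue against fragmentation in the instrument. There are three stages to consider.

1. Cleavage begins before freezing, even with fast dissection. Start heating new brains, whole and unfrozen, in a conductive stabiliser at 95 °C within a consistent minute of decapitation. Complete the structure-preserving programme, then freeze. Slight flattening and small voids are tolerable at 150 µm, but check morphology before much finer imaging. Peptides already degraded cannot be recovered.

2. Cleavage probably resumes during an accidental thaw, thaw-mounting, condensation or wet matrix application. Dry each section immediately, store slides sealed at −80 °C and warm them under vacuum. Try 10 seconds in 70% ethanol followed by two 10 second dips in 95%, checking for peptide loss, then promptly spray acidic matrix in light, dry passes.

3. Some shortened forms are made in life, including substance P and dynorphin fragments. Treat them as biological only if they persist after rapid enzyme inactivation.

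The quickest test is to put a standard on the tissue, since the one beside it never meets the enzymes. Use an isotope-labelled version of an affected peptide so that its products are distinguishable. Apply about 1 pmol to an untreated section, a neighbouring section heated to about 95 °C while still hydrated, and bare glass, then process them as usual.

Trimming only on the untreated section shows that the enzymes are still active. Because the droplet itself wets the tissue, also compare endogenous fragment-to-parent ratios in adjacent sections prepared by the usual and the fast, dry methods. Improvement points to slide handling, whereas no change points to earlier cleavage.

The benefit of stabilisation varies with peptide and region, so check that parents rise while fragments fall in matching nuclei. Without a stabiliser, you can still map abundant peptides, but report these ratios and don't read missing signal as absence.

If the problem persists, use focused microwave fixation where available, or LC-MS of extracts from heat-stabilised tissue, to establish which forms were present at death.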